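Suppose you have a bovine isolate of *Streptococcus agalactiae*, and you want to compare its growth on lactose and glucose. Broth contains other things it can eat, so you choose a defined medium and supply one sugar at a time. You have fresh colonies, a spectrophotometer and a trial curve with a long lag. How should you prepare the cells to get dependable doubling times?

Keep your starters in Todd Hewitt until the moment the measurement begins. Give three colonies one night each in that broth, dilute them into more of it, and harvest at an OD of about 0.4. Wash twice in defined medium without sugar, then start your tubes at 0.05, including a sugar-free control.

Now, you will be tempted to cure that lag with a night or two in defined medium. But the medium can choose which cells take over. Mutants of FabT, the repressor of fatty acid synthesis, can become a sizable share of the culture in one to three overnights. Your nicely adapted cells may be genetically different from your isolate. So accept the lag, report it, and take your slope after a doubling or two.

Selection can happen in the assay tubes as well, which is why you sequence *fabT* from the population going in and the populations coming out. Double peaks warn you of a mixture.

Will a bovine isolate behave this way? We don't know, because the evidence is narrow. You can find out by sequencing triplicates after one and three passages in each medium.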